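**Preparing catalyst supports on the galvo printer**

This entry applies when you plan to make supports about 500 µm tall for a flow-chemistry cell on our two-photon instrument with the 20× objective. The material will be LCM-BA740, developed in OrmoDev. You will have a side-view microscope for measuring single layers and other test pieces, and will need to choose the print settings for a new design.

Set aside one slide to choose the distance between layers. With a 4× objective, a single layer of this resin can be about five times as tall as the spacing a stack will tolerate, and overspaced parts are shortened, deformed or lost in development. No factor is established for the 20× objective, so let stacks decide.

1. **Enter your intended power, speed and hatch distance.** The result needs to describe the conditions of the real job.

2. **Write one layer at the glass surface.** It shows whether the exposure leaves anything that withstands development. It cannot show whether successive layers stay together.

3. **Add four 100 × 100 × 500 µm blocks.** Use your planned layer spacing, then that spacing divided by 2, 5 and 10. Realistic height makes them fair stand-ins, and the broad range allows for a large error in your first choice.

4. **Develop as for the supports.** Keep the same baths, times and drying, because the developed object is the one you will use.

5. **Inspect from the side.** Log each block's shape and its measured height divided by 500 µm. A view from above can make a stump look like a success.

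6. **Repeat if both the single layer and the tightest block are gone.** Correct exposure or adhesion first. More power or slower scanning is appropriate when even one layer is too weakly exposed to remain.

7. **Discard spacings that give short or damaged blocks.** Move to a closer spacing. Extra power fails to save overspaced blocks at 4× and is a poor bet here.

8. **Look for excess height.** Both close spacing and high power make blocks taller, and an oversized support may not fit the cell.

9. **Try a faster scan if time matters.** Confirm that blocks still survive at that speed.

10. **Print the supports.** Use the largest spacing that produced an undamaged block close to 500 µm.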